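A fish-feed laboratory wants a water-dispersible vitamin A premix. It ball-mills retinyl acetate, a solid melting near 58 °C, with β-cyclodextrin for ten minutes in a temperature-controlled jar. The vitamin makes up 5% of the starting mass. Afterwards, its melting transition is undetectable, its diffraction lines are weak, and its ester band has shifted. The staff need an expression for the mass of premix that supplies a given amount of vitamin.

Let r be the fraction of vitamin remaining intact in the powder after impact heating and shear. Ignoring moisture changes, loading is L = 0.05r, so a dose D requires mass D/L. Weighing D/0.05 delivers only rD. Both decomposition and complexation can erase crystal signals and shift bands, so those measurements cannot determine r, which may fall well below one despite cooling. Therefore, measure L directly by HPLC of replicate extracts, checking extraction with an unmilled blend. If r is low, evaluate spray-drying or freeze-drying with the same assay.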